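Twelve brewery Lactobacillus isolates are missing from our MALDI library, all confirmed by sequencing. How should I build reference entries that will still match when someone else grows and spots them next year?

Build each entry from full extracts of several independent cultures, then have someone else test it blind. Capturing growth variation matters more than collecting extra spectra from one perfect plate.

Freeze glycerol stocks at minus 80 °C first. Grow each isolate on three occasions under your routine conditions, typically anaerobically on MRS at 28 to 30 °C, harvesting at first good growth. If colleagues use NBB, Raka-Ray or broth, make separate entries for those.

Suspend a small loopful in 300 µL of water, add 900 µL of ethanol, spin, and dry the pellet thoroughly. Extract with 20 to 50 µL of 70% formic acid and an equal volume of acetonitrile, then spin. Spot 1 µL and overlay with HCCA. Wash ropy strains or broth pellets in water beforehand.

Assuming a Biotyper, calibrate freshly and read eight spots three times each. Discard flat or outlying spectra and any with shifts above 500 ppm, keeping at least 20 to make one reference spectrum per culture.

Your colleague should regrow the stocks and spot them the everyday way, aiming for scores of 2.0 or more. Run close relatives too, and report a group where they overlap.

Check the library under the newer genus names, such as Levilactobacillus, so synonyms don't look like conflicts. Keep the raw spectra and method backed up, ready for software upgrades.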